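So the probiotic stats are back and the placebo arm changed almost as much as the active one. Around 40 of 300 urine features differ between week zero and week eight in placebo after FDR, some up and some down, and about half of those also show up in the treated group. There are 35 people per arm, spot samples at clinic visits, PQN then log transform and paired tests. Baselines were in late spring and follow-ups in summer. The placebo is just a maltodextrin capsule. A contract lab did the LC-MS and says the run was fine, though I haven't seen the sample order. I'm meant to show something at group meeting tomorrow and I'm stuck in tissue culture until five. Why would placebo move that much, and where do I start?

My first suspect is run order or batch, with a real seasonal change close behind. If baselines and follow-ups were prepared or injected separately, drift becomes a time effect in both arms, and PQN won't remove it because features drift differently. Late spring to summer also changes diet, activity and hydration, and the baselines spent longer in the freezer. A capsule's worth of maltodextrin is unlikely to do this.

Email the lab now, or as soon as your gloves are off, for injection order, preparation batches, pooled QC data and any correction applied. At five, color a PCA by visit, batch and injection order, then plot the 40 features against order with the QCs included. If the QCs move with the samples, it's analytical, and QC-based drift correction may rescue it. If the visits were interleaved and the QCs are flat, look at season and collection. Shifts in dietary markers, PQN factors or appointment times would be clues. If the PQN factors differ by visit, check that the raw intensities of your hits track them, since dividing background signal or imputed constants by those factors creates false changes, all in one direction. If each visit was its own batch, correction can't reliably separate batch from time, and the fallback is rerunning 10 to 15 pairs together in random order.

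The trial can still answer its question, provided the arms were mixed across the run. The treatment effect is the difference between arms, which separate paired tests don't measure. For each feature, model the week eight log value on arm plus the baseline log value, adding batch if needed, then apply FDR to the arm term. You can do that tonight without the lab, and changes common to both arms largely cancel.

For tomorrow, show the PCA, the between-arm results and a scatterplot of mean change in active against mean change in placebo. Shared effects will lie along the diagonal, and probiotic candidates will sit away from it. I'd say that both arms changed over time, that run order is being checked, and that the treatment comparison is provisional until then.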